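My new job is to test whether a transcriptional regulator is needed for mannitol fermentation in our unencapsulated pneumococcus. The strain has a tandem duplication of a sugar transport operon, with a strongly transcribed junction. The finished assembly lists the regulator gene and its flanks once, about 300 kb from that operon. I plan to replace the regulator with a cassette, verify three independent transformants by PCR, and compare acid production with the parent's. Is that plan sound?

The main thing is to verify the replacement as I normally would, by checking both cassette boundaries and confirming that the regulator's coding sequence is gone. I will run parental DNA alongside.

The duplication gives me a moment's pause. When a cassette matches both halves of a pneumococcal tandem duplication with an active junction, all the transformants can turn out to have it in the first copy, and the phenotype can survive. That bias has no established explanation. If I were targeting the transport operon, I would have to identify the disrupted copy in each clone and make sure the junction remained.

But my target and both homology arms occur once, far outside the repeats. The cassette has one matching site, and a correct replacement leaves no second regulator gene behind. I have no use here for copy-specific primers or reporters.

If acid production falls consistently, the regulator is implicated. If it holds steady, the regulator is dispensable under my conditions. The plan is sound, and I will go ahead with the three clones.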